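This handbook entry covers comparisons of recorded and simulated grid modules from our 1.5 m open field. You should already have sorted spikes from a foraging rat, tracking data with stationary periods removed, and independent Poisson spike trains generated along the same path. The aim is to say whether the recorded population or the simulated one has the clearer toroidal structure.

1. Extract both the 15,000 most active vectors and 15,000 random vectors from every dataset. Random sampling alone handicaps recordings, whereas activity selection handicaps Poisson simulations.

2. Include a simulation whose rates share one multiplier, a rectified cosine sum averaging one. Use your spectral peaks, usually near 4 and 8 Hz. This tests the unproven explanation that oscillation peaks carry the most reliable patterns.

3. Reduce each subset to six principal components and 1,200 density-selected points, then compute homology through H2. Fixed settings isolate the effect of selection.

4. Score H1 and H2 separately, because a torus needs both. Use Γ = 1 − d(B/u(B), R/u(R)), with bottleneck distance d, barcode B, and u the largest difference between bars' births or deaths. For R, keep B's longest H2 bar and two longest H1 bars, extend the second to match the first, and shrink the others to their dimension's minimum length.

5. Calibrate against shuffles and confirm that the long bars overlap, since the features must coexist.

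6. Repeat about 20 times and report all six combinations, because the winner can change with the rule.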